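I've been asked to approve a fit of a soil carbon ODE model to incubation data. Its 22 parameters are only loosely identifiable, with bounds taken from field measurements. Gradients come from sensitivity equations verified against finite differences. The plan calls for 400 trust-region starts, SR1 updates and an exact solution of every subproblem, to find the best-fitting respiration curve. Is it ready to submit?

Faulty gradients are the usual worry, but these have been verified. The curvature, though, is just a running guess, and the solver will act on every detail of it. Acting precisely on a guess can turn its errors into bad moves.

SR1 may suggest downward curvature that offers no real progress. In biochemical models, exact steps often buy fewer successful starts per gradient evaluation than two-dimensional ones, probably because of such errors. We could end up reporting an inferior curve. For soil I can only suspect this, especially as the biochemical record is itself mixed.

Before submitting, I'll send the same subset of starts through the exact solver and a gradient–Newton subspace solver, logging how often the scaled Hessian is indefinite. I'll tally finishes within two negative log-likelihood units of the best overall, then compare tallies and tallies per gradient evaluation. The full job gets the subspace solver unless that pilot clearly favours exact steps.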